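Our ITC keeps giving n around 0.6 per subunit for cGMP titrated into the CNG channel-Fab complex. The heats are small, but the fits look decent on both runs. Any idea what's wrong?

My best bet is that the concentration of binding-competent subunits is lower than the value you entered. Check the calculation first: if you used A280, the extinction coefficient must include the bound Fab. Counting Fab absorbance as channel could explain the whole shortfall, and free Fab or scattering would add to it. Compare the channel band against standards on a gel as a rough check, then refit.

Next, n may be poorly determined, since small heats can give convincing fits with the wrong stoichiometry. Calculate c, the site concentration divided by Kd. Below about 5 to 10, n and enthalpy become strongly correlated. Titrate cGMP into buffer, subtract that blank, and refit with n fixed at 1. If the residuals are just as good, your data don't establish 0.6.

Then check the cGMP stock by absorbance, using about 13,700 per molar per centimeter at 252 nm. It would need to be about 1.7 times stronger than assumed to explain this alone.

If those checks pass, some sites are probably inactive or already occupied. Repeat SEC to remove aggregates, and dialyze extensively if a high A260/A280 suggests retained nucleotide. A titration without Fab will show whether it interferes.

For the next run, use fresh complex at 20 to 50 µM sites if you can, with cGMP at 10 to 15 times that, dissolved in the same SEC buffer with pH and detergent matched. Use 12 to 15 larger injections, and try a temperature 10 °C lower, since the enthalpy may be larger there.

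If material is too scarce, titrate to a large ligand excess and fix n to obtain Kd, or count sites with radiolabeled cGMP. I'd consider negative cooperativity only if 0.6 survives an independent prep and a second method.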